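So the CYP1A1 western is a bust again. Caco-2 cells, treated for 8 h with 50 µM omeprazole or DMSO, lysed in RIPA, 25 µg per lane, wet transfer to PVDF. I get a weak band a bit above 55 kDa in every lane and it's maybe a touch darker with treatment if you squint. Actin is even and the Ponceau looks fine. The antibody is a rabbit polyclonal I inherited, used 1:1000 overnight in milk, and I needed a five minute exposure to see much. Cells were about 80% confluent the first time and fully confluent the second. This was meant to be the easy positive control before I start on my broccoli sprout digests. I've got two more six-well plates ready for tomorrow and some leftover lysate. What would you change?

I'd treat for 24 hours and add a stronger inducer. Eight hours is early for CYP1A1 protein, and omeprazole is a fairly weak inducer. The antibody is my next suspect: CYP1A1 runs near 58 kDa, but your faint band could easily be nonspecific.

Tomorrow, give each plate duplicate wells of DMSO, 100 µM omeprazole and either 10 nM TCDD or 10 µM beta-naphthoflavone. Make the omeprazole fresh, since it degrades in solution, and match DMSO and confluence throughout. Harvest one plate for RNA at 6 to 8 hours and the other for protein at 24 hours, using about 100 µL of RIPA with protease inhibitors per well so you can load 40 µg.

Meanwhile, run your leftover lysate beside recombinant CYP1A1 or a borrowed induced HepG2 lysate, with fresh secondary and ECL. Heat at 70°C for ten minutes, as boiling can aggregate membrane proteins.

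If the known positive fails, or mRNA rises strongly without a band, replace the antibody. If only the stronger inducer works, make that your control. If neither raises mRNA much, check whether the DMSO wells are already induced, since fresh medium can itself activate AhR. Repeat the qPCR after four hours of treatment in PBS or pure adult human serum (avoid PBS for westerns, as the protein can be undetectable). If that fails too, thaw fresh cells.

For the digests, I'd make qPCR the main readout anyway, because it will catch modest induction that a western misses.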